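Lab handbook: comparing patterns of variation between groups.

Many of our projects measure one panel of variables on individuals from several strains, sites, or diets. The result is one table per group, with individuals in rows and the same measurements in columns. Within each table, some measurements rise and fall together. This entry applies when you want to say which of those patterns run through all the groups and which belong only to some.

The essential step is to impose shared loadings in a joint model and measure the fit you lose. Separate PCAs follow their own noise, and rotation can blend common with specific components. A congruence of .89 is therefore weak evidence against sharing, even after rotation to maximal agreement.

1. Standardize variables within groups, so that means and scales do not drive the comparison.

2. Set the total component count Q, preferably from prior knowledge. Scree selection is wrong roughly half the time, often too low, so try its runner-up too.

3. Specify Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ for group i in cluster k. C holds Q−s common loading columns and Bₖ holds s specific ones. With few groups, make each its own cluster.

4. Obtain sensible starting values from pooled PCA for C and from cluster residuals for Bₖ.

5. Calculate the SVD Xᵢ[C, Bₖ] = UDVᵀ and set Fᵢ = √nᵢ·UVᵀ, where nᵢ is the group size. This keeps scores uncorrelated with unit variance.

6. Update C by regressing all stacked data on the common scores, which enforces sharing. Update Bₖ by regressing its cluster's data on the specific scores. Repeat steps 5 and 6 until convergence.

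7. With many groups, choose the cluster count by a scree test on all-specific models. Move groups to their best-fitting clusters and refit until none moves. To avoid poor solutions, keep the best of 25 random partitions plus the all-specific partition.

8. For every s from 0 to Q, record R(s) = 1 − residual SS/total SS. The cost of sharing is R(Q)−R(s). Find the elbow by maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)], and view the curve because this ratio cannot choose 0 or Q.

9. Rotate common and specific loadings separately, and report C as shared. Compare starts and neighboring models, since similar specific components can look common.

The model cannot represent correlations between common and specific scores. It is untested with very few groups, very many variables, or nothing shared, so simulate such cases first.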